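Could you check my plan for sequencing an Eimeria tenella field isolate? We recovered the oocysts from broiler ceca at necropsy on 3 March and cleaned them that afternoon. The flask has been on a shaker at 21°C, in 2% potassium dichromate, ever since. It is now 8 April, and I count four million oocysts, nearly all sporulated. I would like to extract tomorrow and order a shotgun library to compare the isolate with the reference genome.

Go ahead tomorrow. Extraction timing causes trouble when oocysts are fresh from the gut or have only just sporulated. Such material can give almost no parasite reads, probably because host and bacterial DNA survives cleaning and takes weeks to decay. About five weeks in dichromate at room temperature can improve nuclear coverage by tens of times. Your flask has already spent 36 days in those conditions, and there is no established benefit to waiting longer.

Wash out the dichromate, bleach and rinse the oocysts, and break them with 0.5 mm glass beads, starting with three 30-second bursts. Then extract as you normally would. Four million sporulated oocysts hold about 2 µg of DNA, so question the yield if it is far above that. Organelles make up only about 6% of parasite DNA and need no special handling.

Size the order with the usual formula: depth = reads × trimmed read length × nuclear mapping fraction ÷ 53 Mb. A shallow pilot will supply the fraction. Without one, budget about 15 million reads for roughly 9×.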